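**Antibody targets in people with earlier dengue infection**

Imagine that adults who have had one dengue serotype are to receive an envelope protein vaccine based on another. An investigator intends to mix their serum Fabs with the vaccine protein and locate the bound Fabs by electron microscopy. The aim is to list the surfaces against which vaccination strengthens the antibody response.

The vaccine protein alone could give an incomplete list. Following influenza H2 vaccination, human Fabs can newly appear at a site on the familiar H1 hemagglutinin yet escape detection on H2. The evidence covers only one epitope in one individual, so assume a dengue miss is possible, though not certain.

Map sera from before and after vaccination on both serotypes' proteins, in separate tubes, and compare dates within each protein. Test sites emerging only on the earlier serotype for a rise by quantitative competition on that protein. List sites missing from the vaccine protein as undetected, never as unboosted.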